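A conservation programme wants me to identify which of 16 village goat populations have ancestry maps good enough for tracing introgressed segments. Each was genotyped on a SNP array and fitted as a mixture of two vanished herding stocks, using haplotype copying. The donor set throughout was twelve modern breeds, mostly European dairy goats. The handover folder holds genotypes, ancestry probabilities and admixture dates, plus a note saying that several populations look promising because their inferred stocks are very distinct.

The donors are mostly European dairy breeds, which could be equally remote from both vanished stocks. A copying model needs donors that favour one stock over the other. Without them, those very distinct stocks may be barely separable, and sorting by their Fst could tell me next to nothing.

So the central quantity is Rst, the panel contrast. I will work through it like this.

1. I assign segments to their likeliest ancestry to recover partial genomes of stocks a and b. If the minor stock receives almost nothing, its Fst is uninterpretable and I shelve that fit.

2. I compute Weir–Cockerham Fst, F, between the stocks and between each stock and each breed p. Counts must be specific to each site because the recovered genomes are patchy. I divide the summed numerators by the summed denominators.

3. I average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across the twelve breeds to get Rst. An equidistant breed adds zero.

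4. I approximate expected r² as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G + 2ΣX₁X₂], where X = X₁ + X₂ sums a goat's two haplotype ancestry probabilities at each of G positions.

5. I interpret weak accuracy using both other numbers. With distinct stocks and low Rst, we probably need better donors. With high Rst, I look at ancient mixing or a very small minor share.

6. I rank by Rst within this donor set, since no pass mark exists. For the trailing populations, I check whether both stocks are closest to the same breed and compare their dates with a separate method.

Even in humans, Rst accounts for only around a tenth of the variation in expected accuracy, on limited evidence, and goats may differ. Poor panels can also make expected accuracy flattering. Before recommending any maps, I will simulate crosses between known breeds, remove those breeds from the donors, and compare expected with true accuracy.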